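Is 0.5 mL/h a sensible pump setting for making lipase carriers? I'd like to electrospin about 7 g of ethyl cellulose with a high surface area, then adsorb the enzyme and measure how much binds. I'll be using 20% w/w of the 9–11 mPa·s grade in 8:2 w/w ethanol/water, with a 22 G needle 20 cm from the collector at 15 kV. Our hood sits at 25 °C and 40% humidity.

**Best answer:** Try 150 mL/h with the needle facing down. Your setting would take days and give solid fibers. In brief runs, the fast feed gives roughly 4 g per ten minutes of porous fiber with almost three times the surface area, although it is thicker and somewhat weaker. Don't be put off by sputtering at 10–30 mL/h, because this mixture settles into a continuous jet at 150. Run it for ten minutes, dry the deposit and check it by microscope. If the fibers are separate and unbeaded, repeat for the remainder.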